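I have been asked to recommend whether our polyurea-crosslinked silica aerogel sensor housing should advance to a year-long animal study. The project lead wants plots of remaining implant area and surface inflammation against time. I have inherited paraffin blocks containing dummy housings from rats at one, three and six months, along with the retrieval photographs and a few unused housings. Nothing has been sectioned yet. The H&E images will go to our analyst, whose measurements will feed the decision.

Above all, I need these sections mounted on egg albumin-coated glass. The aerogel should have survived processing and should cut, but it readily lets go of poly-L-lysine, silane and Superfrost as staining gets under way. Albumin can keep it there through H&E and coverslipping. Otherwise, both plots could mislead us: washed-off material could be counted as degradation, and cells lost with it could make the housing seem better tolerated than it is.

I will work in this order.

1. I will put the coating in writing for the histologist before any block is cut.
2. I will tabulate each housing's presence, size and condition from the retrieval photographs, so that I can recognize later losses.
3. I will request 5 µm sections with plenty of spares, as hard material may not slice uniformly at first. An unused housing will be processed the same way.
4. Since the case for albumin is thin, I will pilot one implant section and the control, photographing them before dewaxing and after coverslipping. If material is already missing in the first picture, I will look into cutting and transfer. If it vanishes between pictures, I have an adhesion failure to solve before staining the batch.
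5. I will tell the analyst the coating and supply the control. Stain uptake, knife striations, dark patches and unfocused areas can all occur without implantation. Nor can we claim growth into pores that our microscope cannot resolve.
6. I will have sections with gaps recut onto albumin. Failing that, we will score the surrounding tissue and enter the implant area and any disrupted interface as not assessable, never as zero.
7. I will plot the assessable measurements by animal and time point, showing how many are missing.

Only then will I write the recommendation. If the next study adds immunostaining, frozen sections or a new formulation, I will budget for separate retention checks.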